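How long should you wait before recording a no? Some rats offered nicotine show no early preference for the lever that supplies it. They develop one later, when each dose takes more work, possibly because accuracy then matters. Dismissing them early exaggerates differences between strains.

The ion channel polycystin-2 invites a similar mistake. Made in frog egg cells, it gives no detectable current for several days, then does after a week, perhaps through gradual accumulation at the surface. In both cases, the stopping point helps decide who seems capable.

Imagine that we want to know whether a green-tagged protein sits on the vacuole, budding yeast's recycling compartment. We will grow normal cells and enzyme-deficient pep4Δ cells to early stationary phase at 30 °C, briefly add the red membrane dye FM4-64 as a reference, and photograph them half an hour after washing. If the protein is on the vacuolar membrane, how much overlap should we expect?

The reference has a journey to complete, and its allotted time comes from rapidly growing cells. Slower travellers will be counted as missing. Like the rat's preference or the channel's current, the red outline may simply be yet to appear, though the biology is unrelated. Expect misleadingly poor overlap, with dye still at the surface or in intermediate compartments. A correctly placed protein could be declared to live elsewhere.

For unknown reasons, a trip that takes FM4-64 half an hour during rapid growth needs about three hours in early stationary phase. In pep4Δ cells, and in another enzyme mutant, atg15Δ, it often remains unfinished even then.

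Give normal cells three hours in their own spent medium. Try four and five as well for the mutant, without assuming that either will suffice. Calculate overlap only once each strain's red rings match the vacuoles visible by transmitted light.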